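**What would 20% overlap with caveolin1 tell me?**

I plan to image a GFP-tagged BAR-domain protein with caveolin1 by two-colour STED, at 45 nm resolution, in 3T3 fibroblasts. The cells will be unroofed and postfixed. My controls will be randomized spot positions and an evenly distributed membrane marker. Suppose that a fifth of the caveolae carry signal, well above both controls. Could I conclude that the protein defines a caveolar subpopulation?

**Best answer**

Most people would ask about cytosolic haze, but unroofing removes it. The weakness is that you would assign a protein to an object because the two turn up together. When a method cannot separate an object from its regular companions, their contents inflate its inventory. Vesicles pelleted from infected cultures, for instance, come down with virus particles, whose RNA is then listed as vesicle cargo.

A caveola's frequent companion is a clathrin-coated structure. At your resolution, protein on the clathrin rim can spill over the caveola, so you might announce a subpopulation that consists merely of caveolae next to clathrin. Both controls would let this through: randomization breaks up the pairing, and an even marker doesn't concentrate at rims.

So no, you couldn't. EHBP1, a real subset partner, marks about a fifth of caveolae, and so can the clathrin-associated K44A mutant of dynamin2.

Stain clathrin heavy chain as a third colour in the same sample. Score caveolae one at a time, then compare those near clathrin with those beyond 100–150 nm from its edge, varying this cutoff because it hasn't been validated. A caveolar protein should persist in the distant group, above chance and a dynamin2 reference. Report overlap found only beside clathrin as unproven.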